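Seeing extra engulfing cups on gadolinium-treated Hydra, a hasty reader would expect extra vesicles and prepare fewer animals. Yet dye-filled vesicles do not detectably increase, possibly because cups stall or the dye stays dim, so the harvest would fall short.

Similarly, drug-arrested Leishmania parasites can exclude a death stain and still fail to regrow, since an intact membrane doesn't guarantee division. In both cases, budgeting from a preliminary sign overestimates the final yield.

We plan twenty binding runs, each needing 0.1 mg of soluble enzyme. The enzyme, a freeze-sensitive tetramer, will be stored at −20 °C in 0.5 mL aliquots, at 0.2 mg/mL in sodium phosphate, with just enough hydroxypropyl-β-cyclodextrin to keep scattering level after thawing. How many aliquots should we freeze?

Answering twenty treats level scattering as yield, just as one might count cups or unstained parasites. But the trace also levels when aggregates made during freezing stop enlarging. With some enzyme like ours, 1 mM could leave nearly everything precipitated, and full protection could take 75 mM. Other proteins benefit below 1 mM, so recovery must be measured before aliquots are counted.

1. Freeze pilot aliquots with no additive and with 0.1 to 100 mM.
2. Thaw, ultracentrifuge, and divide the remaining absorbance by that of never-frozen enzyme to obtain recovery.
3. Select a dose giving full recovery, whatever its scattering rank.
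4. Freeze twenty aliquots plus spares, or, if recovery stays incomplete, at least twenty divided by the recovered fraction.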